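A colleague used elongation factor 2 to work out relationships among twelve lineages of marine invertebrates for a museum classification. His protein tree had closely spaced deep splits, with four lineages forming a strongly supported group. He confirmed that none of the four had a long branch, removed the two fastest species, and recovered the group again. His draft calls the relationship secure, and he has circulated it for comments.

The draft shows that the group is not a cluster of long branches. It overlooks the reverse possibility: when faster lineages attract each other, slow ones are stranded together by their ancestral residues. This can earn high support and outlast removal of the worst offenders. The revision should establish whether low divergence alone predicts membership.

1. Compare each sequence's composition with the mean by chi-square. A pass speaks only to compositional bias.

2. At columns invariant in all but one or two species, count each species' unique substitutions. Accept two in one column only when they are clearly independent.

3. Make 100 random sequences of alignment length from average residue frequencies. Analyze each separately with the real data by parsimony, using 20 random addition orders. Record attachments to tips and stems, since frequent attachment suggests high divergence.

4. Delete species or groups receiving at least 5% of attachments, and repeat for roughly four rounds. This is the most important addition, because the fastest species conceal the next fastest. Compare ranks once chance attachment nears the cutoff.

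5. Redo both measures with each remaining lineage's slowest species, since close relatives obscure one another's changes. Count only single unique substitutions, retaining a few outside taxa to define conserved columns. Reestimate likelihood branch lengths and look for terminals several times longer than internodes.

6. Map known functional differences, because shared constraints can also unite unrelated proteins.

If the four lineages keep ranking slowest, particularly with the fifth slowest as their sister, or if function predicts the group, he should call it indistinguishable from artifact. If it cuts across those patterns and survives model and sampling changes, he can accept it provisionally.

These diagnostics have had little validation and cannot disprove a relationship. He should consult other genes before changing the classification.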